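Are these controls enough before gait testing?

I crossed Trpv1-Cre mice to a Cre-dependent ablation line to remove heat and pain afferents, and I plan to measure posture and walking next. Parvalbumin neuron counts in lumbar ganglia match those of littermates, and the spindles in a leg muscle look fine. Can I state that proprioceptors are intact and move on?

Not yet. Some proprioceptors express Trpv1 in the embryo, so your driver recombines in them. They supply back muscles and contact median motor column neurons. Limb proprioceptors are molecularly different and dominate lumbar ganglia, so both your controls could look normal despite substantial loss in the trunk.

Compare ablated mice with littermates in three more places. Count parvalbumin neurons in T6-T9 ganglia, innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on ChAT-positive median column neurons. If these fall, you cannot attribute altered posture solely to missing pain or heat sensation.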